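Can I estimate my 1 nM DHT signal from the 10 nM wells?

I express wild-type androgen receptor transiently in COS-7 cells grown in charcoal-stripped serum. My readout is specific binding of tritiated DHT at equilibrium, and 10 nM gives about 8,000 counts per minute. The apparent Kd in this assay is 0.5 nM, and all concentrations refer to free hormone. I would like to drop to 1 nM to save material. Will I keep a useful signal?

Yes, you should keep about 70% of it.

Scaling from affinity becomes unreliable when the readout is transcription. In transfected COS-7 cells, a natural PSA promoter can respond strongly to 10 nM DHT and barely at all to 1 nM, where a tandem-element reporter works well. That pattern varies among labs, so anyone using a reporter should check it with a dose series. You are counting bound hormone, however. No promoter lies between binding and your signal, and the ordinary one-site equation applies:

Occupancy = c / (Kd + c), where c is the free concentration.

At 10 nM, occupancy is 10 / 10.5, or 0.95. At 1 nM, it is 1 / 1.5, or 0.67. Your expected specific signal is therefore 8,000 × 0.67 / 0.95, or roughly 5,600 counts per minute.

Go ahead with 1 nM. Keep the cell number and specific activity the same, allow binding to reach equilibrium, and subtract nonspecific counts measured with excess unlabeled DHT, as you normally would.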